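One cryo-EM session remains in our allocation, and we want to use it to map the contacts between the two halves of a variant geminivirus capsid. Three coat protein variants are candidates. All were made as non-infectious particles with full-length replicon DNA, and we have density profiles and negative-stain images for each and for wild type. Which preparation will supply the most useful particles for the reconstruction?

Full-length DNA can end up in fused geminates (G) or in doubles (D), which are adjacent isometric shells. Counting pairs therefore measures G + D. Doubles need no geminate interface, so this sum can stay large when G is zero. Both forms band alike, so density cannot separate the terms. Their junctions can, because fusion produces a straight line across the full width, while doubles keep two rounded outlines. Count only the former as G, scoring blind, and choose the highest G/(G + D + singles). Doubles lack the contacts you want to map.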